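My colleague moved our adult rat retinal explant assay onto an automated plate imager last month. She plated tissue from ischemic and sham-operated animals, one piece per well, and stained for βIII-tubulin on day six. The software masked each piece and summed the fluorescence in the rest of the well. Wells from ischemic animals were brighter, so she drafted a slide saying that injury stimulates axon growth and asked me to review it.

The imager sums everything labeled outside the tissue, including migrating glia. Ischemia brings out more Müller cells and astrocytes, some of which express βIII-tubulin, so wells can brighten without gaining axons. I would hold the slide, co-stain for the glial marker GFAP, and reimage at a resolution that shows single fibers. She should then count, blind to group, the thin, continuous, tubulin-positive, GFAP-negative fibers crossing a line 200 µm from each explant. Overlaps need confocal sections, because automatically erasing GFAP-positive pixels would also erase axons running along glia.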